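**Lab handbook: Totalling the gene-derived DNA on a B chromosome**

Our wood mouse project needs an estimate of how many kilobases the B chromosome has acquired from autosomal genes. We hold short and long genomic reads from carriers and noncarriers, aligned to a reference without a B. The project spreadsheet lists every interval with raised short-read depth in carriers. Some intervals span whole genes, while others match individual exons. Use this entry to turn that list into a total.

1. **Do not sum the intervals yet.** A complete duplicate can show excess only in exons because its introns are too divergent for short reads to align. Introns make up most of a typical mammalian gene, so assuming a retrocopy could omit most of its length.

2. **Count copies from exons, which align most reliably.** Normalize depths by genome-wide means and take the carrier-to-noncarrier ratio R. A single-copy diploid locus has about 2R − 2 extra copies. Check for poor noncarrier coverage, which inflates this figure.

3. **Compare genomic alignments of the long reads.** Carrier excess across exons and variant-rich introns indicates a complete duplicate, so use its full length.

4. **Realign candidates separately with GMAP, including clipped and unmapped reads.** Standard genomic settings can miss retrocopies that a splice-aware aligner finds. Where reads join exons directly, use the joined exon length.

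5. **Confirm each structure in other carriers, then sum length multiplied by extra copies.** Give unresolved genes a range from exon length to approximate full gene length, since depth cannot choose between them.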